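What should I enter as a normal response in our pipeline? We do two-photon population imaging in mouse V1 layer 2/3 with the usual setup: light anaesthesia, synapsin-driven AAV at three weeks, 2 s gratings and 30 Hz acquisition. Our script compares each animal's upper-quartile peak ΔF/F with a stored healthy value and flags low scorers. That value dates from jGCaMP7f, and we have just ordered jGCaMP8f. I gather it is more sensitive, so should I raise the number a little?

Best answer: Nearly everyone starts by nudging the number according to the single-spike specifications. Here that sends you in the wrong direction. You should lower it by about 60%, or your script will flag healthy mice. Even trimming it by a fifth would leave it about twice too high.

For your setup, grating peaks relative to jGCaMP7f are around 0.4 with jGCaMP8f, 0.85 with jGCaMP8m and 1.9 with jGCaMP8s. All three are better at single spikes, but gratings evoke trains, and you only look at each cell every 33 ms. A rapidly fading signal can peak unseen. Its fast decay and more linear behaviour probably mean less piling up as well.

Start by making sure your score is the kind these factors describe. Remove 0.7 times the neuropil trace, average the 0.7 s before the grating for F0, calculate (F − F0)/F0, and use each neuron's peak at its best stimulus. Stick to five trials and one inclusion rule.

Then multiply your stored value by 0.4. If it is 75%, for example, enter 30%.

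Next, look for a hard-coded minimum ΔF/F and replace it with a one-way ANOVA for an evoked increase at P < 0.01. If you fit decay times, also demand a trial-averaged peak more than four standard deviations over baseline. Any responsive-fraction norm needs to be indicator-specific, as 8m and 8s reveal more responders than 8f or 7f.

Set the actual flagging limit from your own healthy jGCaMP8f mice, with one score per animal. The evidence for 0.4 is modest, and it only locates the centre.

Finally, scan a narrower field at about 120 Hz, discard three frames in four, and see how far the peaks fall. Run blanks the same way, since noise alone boosts maxima. Extra speed may recover only some of the gap.

Measure a new ratio if you alter frame rate, stimulus, cell type or expression method, go awake, or average responses over time.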